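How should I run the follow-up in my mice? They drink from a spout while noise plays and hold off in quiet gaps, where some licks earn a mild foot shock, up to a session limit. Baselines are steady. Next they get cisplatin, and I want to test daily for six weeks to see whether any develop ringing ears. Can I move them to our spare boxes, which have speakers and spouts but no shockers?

Six weeks of daily sessions without a shocker is the trouble. Once licking in quiet costs nothing, suppression fades, and even vehicle mice can cross their baseline limit and seem to have tinnitus. Keep the training boxes, with the same mild current, intermittent schedule and session cap for every group. Occasional punishment holds controls steady, yet tinnitus-like licking can survive it. Count a mouse as positive when it consistently exceeds its baseline limit. The evidence comes from noise-exposed rats, so check that your vehicle mice stay within their limits throughout.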